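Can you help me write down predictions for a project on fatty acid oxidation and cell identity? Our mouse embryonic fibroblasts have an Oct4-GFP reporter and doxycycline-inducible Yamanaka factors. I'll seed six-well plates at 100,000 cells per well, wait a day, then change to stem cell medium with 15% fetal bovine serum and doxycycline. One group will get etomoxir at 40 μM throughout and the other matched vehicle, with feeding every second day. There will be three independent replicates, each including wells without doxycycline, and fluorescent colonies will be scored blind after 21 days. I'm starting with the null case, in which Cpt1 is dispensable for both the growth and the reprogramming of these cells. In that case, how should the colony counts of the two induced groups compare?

Let's begin with what the null gives us. Both groups start with the same cells and receive the same factor induction. Etomoxir is converted to its CoA ester and inhibits Cpt1 irreversibly, so 40 μM replenished every second day should keep the enzyme substantially blocked. If neither growth nor reprogramming needs Cpt1, that blockade costs us no colonies.

We then have to ask whether the drug does anything else, because a dispensable target does not guarantee a harmless inhibitor. Etomoxir can inhibit respiratory complex I, interfere with adenine nucleotide exchange and sequester CoA. Those effects are most prominent at roughly 100–200 μM. Our dose is several times lower, and albumin in 15% serum should reduce the free concentration of this lipophilic compound. Still, 40 μM is more than Cpt1 inhibition usually requires, and some cell types show oxidative stress at tens of micromolar, so we cannot call it perfectly selective.

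How large would that effect have to be? We are counting colonies, so it would need to kill their founders, prevent conversion or delay Oct4-GFP activation beyond day 21. A slight slowing of growth would mostly give us smaller colonies that still count. Three weeks of exposure makes a modest loss possible, but we have no strong reason to predict a large one at this dose in serum-rich medium.

For the null, we should write down approximately equal numbers of Oct4-GFP colonies in the two induced groups, with an etomoxir-to-vehicle ratio near one and essentially none without doxycycline. A clear, reproducible reduction would count against that prediction. If we saw one, we would confirm its attribution to Cpt1 using genetic depletion or a lower etomoxir dose that still blocks fatty acid oxidation.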